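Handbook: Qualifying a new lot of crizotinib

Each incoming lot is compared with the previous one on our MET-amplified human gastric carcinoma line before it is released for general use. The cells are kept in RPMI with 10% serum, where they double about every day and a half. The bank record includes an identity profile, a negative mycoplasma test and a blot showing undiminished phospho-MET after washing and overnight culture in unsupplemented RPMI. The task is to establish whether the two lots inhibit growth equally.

Some MET-amplified cells need hepatocyte growth factor (HGF) to divide, and without it they can grow too little to reveal a drug effect. This line keeps MET phosphorylated with no supplied ligand and grows well in routine medium, so use the ordinary assay.

1. Seed cells in RPMI with 10% serum and no added HGF. They do not need it, and it could reduce their inhibitor sensitivity.
2. Count spare wells at dosing, because growth must be measured from a known start.
3. Apply matching dilution series of both lots, plus vehicle, in replicate. Keep DMSO constant so that solvent cannot explain a difference.
4. Count after three days and calculate doublings as log2(final count/starting count). Confirm that vehicle wells reached roughly their usual two doublings. Reports on ligand requirements differ among labs, and this verifies that our stock still grows unaided.
5. Compare the dose-response curves. Release the lot if they agree within normal assay variation, since growing controls make this a fair comparison of potency.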